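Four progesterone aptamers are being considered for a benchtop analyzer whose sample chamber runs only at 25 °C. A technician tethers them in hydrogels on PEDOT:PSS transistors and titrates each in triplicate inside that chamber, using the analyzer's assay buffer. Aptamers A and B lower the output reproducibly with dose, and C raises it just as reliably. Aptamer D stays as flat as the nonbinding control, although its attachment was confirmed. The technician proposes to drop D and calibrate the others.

**Question 1. When can a flat trace lead someone to reject a useful aptamer?**

This can happen when the screen and the application are at different temperatures. A neutral target registers by changing the shape of the DNA layer. An aptamer that is already folded for binding gives no signal, yet when warmer or cooler it may respond in either direction. Such a project needs a screen across temperatures, including the working one.

**Question 2. Is the technician right to drop D?**

Yes. The titrations took place in the analyzer's own buffer at 25 °C, its only operating temperature. Whatever D might do elsewhere, it gives no signal in this instrument, so further screening is unnecessary. The record should say "unresponsive under assay conditions", since binding itself was not measured.

**Question 3. How should the others be calibrated?**

The existing titrations will serve. For each device, fit the output change S against concentration c with S = Smax·c/(K + c). The plateau Smax is negative for A and B and positive for C, and either sign is usable. Unknowns below saturation then follow from c = K·S/(Smax − S).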